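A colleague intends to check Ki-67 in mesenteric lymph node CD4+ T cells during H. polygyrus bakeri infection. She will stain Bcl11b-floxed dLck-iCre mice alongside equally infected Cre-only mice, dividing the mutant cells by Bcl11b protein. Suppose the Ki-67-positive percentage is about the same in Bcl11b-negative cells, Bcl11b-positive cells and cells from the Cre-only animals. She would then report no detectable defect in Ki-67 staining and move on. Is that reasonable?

Her conclusion would be sound, and the plan needs no extra experiment.

A reviewer has reason to pause whenever deleted cells are said to resemble the cells that escaped deletion in this strain. For GATA3 and IL-4 in these nodes during this infection, the two populations resemble each other because both are impaired. Taking that resemblance as evidence against a cell-intrinsic role gives the wrong answer, since mutant cells lag behind control donor cells in mixed bone marrow chimeras. The mistake arises when the escapers are treated as normal while actually responding worse than cells in control animals.

Here the third group settles the matter. The Cre-only mice are separate animals with the same infection, and on her supposition both mutant populations match them. The shared value is therefore the normal value. Escapers that behave like cells from control mice are usable controls for that readout, and there is no Ki-67 deficit whose origin a chimera would need to explain.

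She can carry out the analysis in the ordinary way.

1. Harvest both genotypes at the same time after infection, and fix and stain them together.

2. Gate live, single CD4+ T cells, and split the mutant samples by Bcl11b staining.

3. Apply one Ki-67 gate throughout, and record the positive percentage for each population in each mouse.

4. Treat the two populations from a mutant as paired, and compare each with the control group, counting mice as the replicates.

5. Plot all three groups with their spread, so that readers can see the agreement with the controls.

Her proposed wording is already confined to what she measures. If the values come out as supposed, she should report no detectable defect in Ki-67 staining at that time point and go on to her next question.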